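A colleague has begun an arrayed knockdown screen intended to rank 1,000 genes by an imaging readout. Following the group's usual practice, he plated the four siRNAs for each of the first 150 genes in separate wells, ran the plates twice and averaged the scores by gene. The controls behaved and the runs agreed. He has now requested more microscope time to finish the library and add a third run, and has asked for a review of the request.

Switch to one pooled well per gene and stop at two independent runs. Mix the four siRNAs evenly, with their combined concentration equal to the present single-siRNA dose. The remaining 850 genes will then need 1,700 wells, against 6,800 for duplicated singles, and the ranking is likely to be about as reproducible. Mixing may work because it dilutes each sequence's side effects while all four still act on the intended transcript.

Normalize each plate to its library wells, provided most genes are inactive, and sort genes by the average of both runs. Drop the third run, since the first two already agree and repetition leaves sequence-specific bias untouched. Any extra microscope time should go to previously untested siRNAs against the best candidates.

Experience elsewhere is divided, and the finished plates offer a cheap local check. Screen those 150 genes twice as pools too, and build a reference from another supplier's averaged siRNAs. Correlate both formats with it, expecting low values, and bootstrap the difference over genes. Only a clear advantage for singles would justify their cost.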